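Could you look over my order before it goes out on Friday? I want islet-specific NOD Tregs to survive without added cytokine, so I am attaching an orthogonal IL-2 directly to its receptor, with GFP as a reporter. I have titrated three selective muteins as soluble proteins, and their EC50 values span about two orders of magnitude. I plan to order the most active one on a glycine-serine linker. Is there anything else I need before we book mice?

Order the other two muteins as well, and provisionally bet on a weak one. Once permanently attached, your best soluble agonist could signal barely above starvation while a poor agonist keeps the cells dividing. Tight binding might send new receptors for degradation, although that explanation is untested.

Model the distance between the termini and give every mutein several linkers, both glycine-serine and CD25-derived. About 15–26 residues suits a gap near 41 Å. Test every pairing, because changing the ligand can change which linker works.

Culture without cytokine alongside fed and starved controls. Read phospho-STAT5 15–18 hours after transduction and on day three, including GFP-negative cells to catch stimulation of neighbors. Then divide the GFP-positive fraction on day five of withdrawal by the day-one fraction. Advance the pairing that enriches most, provided Bcl-2 and dye dilution agree. The reversal is known from just one mouse receptor system, so trust this screen over my bet.

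Before booking mice, confirm responses to native gamma-chain cytokines and restrict expression, for example by Foxp3 knock-in. Islet-reactive conventional cells carrying the fusion could worsen disease.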